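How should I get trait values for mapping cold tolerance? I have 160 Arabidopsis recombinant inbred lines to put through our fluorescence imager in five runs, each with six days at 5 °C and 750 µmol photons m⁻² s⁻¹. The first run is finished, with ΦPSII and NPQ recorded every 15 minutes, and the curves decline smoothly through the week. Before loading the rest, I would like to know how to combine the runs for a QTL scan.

**Best answer:** Change to hourly measurements first. More frequent saturating pulses can substantially inhibit chilled plants despite adding very little light, perhaps because cold slows carbon fixation and repair. The result resembles cold injury, so you could end up mapping sensitivity to your imager. Discarding frames cannot undo this, and your first run may need repeating.

1. Raise the light in stages, allow a day of acclimation, and record a warm baseline day before cooling.
2. Measure Fo and Fm before each dawn, and calculate Fv/Fm = (Fm − Fo)/Fm.
3. Measure F′ and Fm′ every 60 minutes in the light. Use ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. With that morning's Fm, NPQ omits quenching retained overnight.
4. If you want to map NPQ components, follow each reading with two minutes of darkness and another pulse for Fm″. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. Longer darkness can itself cause stress.
5. Give extra plants the same cold and light, but pulse them only before dawn. Compare Fv/Fm daily and ΦPSII once at the end, and lengthen the interval if the hourly plants fall behind.
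6. Include the same reference lines, such as both parents, in every run. Estimate run and genotype variance for each trait, and distrust any trait dominated by run. Watch ΦPSII particularly closely.
7. Use run-adjusted line means for the remaining traits in your scan.

Do not skip step 5, because the evidence for the hourly limit is thin and the true threshold is unknown. Trust the 15-minute schedule only if it shows no penalty in that check over all six days with your pulse settings.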